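Cells enter an experiment in whatever state the preceding days have left them. Purified insulin-producing cells from adult rats divide when given glucocorticoids soon after seeding. After six days in serum-free culture they can ignore the same dose, although they are still alive. Nobody knows why, but the failure is settled before treatment begins.

Exercise.

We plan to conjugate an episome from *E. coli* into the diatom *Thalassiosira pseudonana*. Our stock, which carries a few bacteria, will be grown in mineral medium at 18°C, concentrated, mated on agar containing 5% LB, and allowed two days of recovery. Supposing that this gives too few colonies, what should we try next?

Solution. Here too, living cells spend days in culture before the step being judged, and may emerge healthy but unresponsive. Mineral growth corresponds to the serum-free wait, and mating to the dose, so adjusting only the mating could miss the limitation.

The remedy differs, however. The rat cells need earlier treatment, whereas the clue for diatoms concerns medium. In *Phaeodactylum tricornutum*, growth on ½×L1 agar with 5% LB roughly doubles both the harvest and the exconjugants from equal cell numbers, even with a few resident bacteria. For *Thalassiosira*, that is only a lead.

Split the stock between its usual growth medium with and without 5% LB for four days. Check microscopically for bacterial overgrowth, count each harvest, and mate equal numbers at equal density with one donor preparation. Adopt LB if it gives more exconjugants.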